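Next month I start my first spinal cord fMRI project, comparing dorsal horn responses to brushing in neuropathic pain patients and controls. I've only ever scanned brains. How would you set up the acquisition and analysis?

I'd use 3T with a head and neck coil and, assuming upper limb pain, axial gradient echo EPI centred on the relevant cord segment. Start around 1 mm in plane, with 3 to 5 mm slices, TE 30 ms and TR 2 to 2.5 s. Use a reduced field of view, or saturation bands if that's unavailable, plus tight shimming and ideally slice-specific z-shimming. Record pulse and breathing, and add T2 and multi-echo T2* anatomicals. Segments sit above their namesake vertebrae, so leg pain means imaging around T11 to L1, which is harder.

Brush one dermatome at fixed speed and force, alternating 15 seconds on with jittered rest, for about four six-minute runs. Match sites in controls and collect pain ratings, since brushing may hurt only the patients.

Use Spinal Cord Toolbox for slicewise motion correction, segmentation and PAM50 registration, inspecting each step. Model physiological noise with FSL's PNM, adding CSF, motion and outlier regressors. Make your primary test the group difference in unsmoothed ipsilateral dorsal horn betas, averaged over the atlas mask at prespecified segments. The outline of so small a region might affect the groups unequally, so check that any difference keeps its direction and rough size with individual masks drawn blind to group. For maps, smooth mainly along the cord.

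Pilot on a few healthy volunteers first, including fist clenching as a positive control because brushing responses are small. Pad the neck to keep it straight, and check that your brushing doesn't make people flinch, as that can mimic activation.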